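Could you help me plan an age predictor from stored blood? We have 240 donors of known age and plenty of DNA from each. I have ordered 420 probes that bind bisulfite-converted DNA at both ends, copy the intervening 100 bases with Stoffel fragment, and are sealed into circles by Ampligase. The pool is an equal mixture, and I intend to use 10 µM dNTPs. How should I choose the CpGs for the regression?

First establish which CpGs you can measure, expecting only about half of this unbalanced panel to be usable. Your dNTP level could cost you inserts, because correct circles compete with empty and chimeric products. Start at 5–50 nM, filling for 16 hours at 50 °C, whatever the polymerase's Km suggests.

Other labs' results are mixed, so check by sequencing a full-panel pilot at 5, 50 and 500 nM, each at 50 and 53 °C. Among conditions with high insert fractions, take the one covering the most targets. Fit your predictor on consistently covered CpGs after collapsing duplicate molecules.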